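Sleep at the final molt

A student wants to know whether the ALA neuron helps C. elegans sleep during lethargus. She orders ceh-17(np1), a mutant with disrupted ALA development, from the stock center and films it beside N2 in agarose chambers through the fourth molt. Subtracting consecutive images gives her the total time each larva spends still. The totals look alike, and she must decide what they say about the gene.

This comparison tests two whole genomes. The stock also carries the X-linked nonsense allele fln-2(ot611), and this or another background variant masks a quiescence deficit. Filming more larvae cannot remove that bias.

First, genotype fln-2 by sequencing or allele-specific PCR in the mutant, the controls and the males used for crossing. Backcross to verified wild type, confirming that np1 is retained and ot611 is lost. Then film wild type, the original stock and the outcrossed line under matched conditions. In each ten-minute window, divide quiescent frames by all frames. Expect the outcrossed line to sleep less, with shorter sleep bouts and longer motion bouts within a lethargus of normal length.

Next, plot each sleep bout's duration against that of the preceding motion bout. Test the interaction between genotype and motion duration, allowing for repeated bouts within animals. Wild type sleeps longer after longer activity, but this compensation is impaired in both mutant backgrounds.

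Assigning the defect to ALA requires cell-specific manipulation, because SIA neurons also express ceh-17.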